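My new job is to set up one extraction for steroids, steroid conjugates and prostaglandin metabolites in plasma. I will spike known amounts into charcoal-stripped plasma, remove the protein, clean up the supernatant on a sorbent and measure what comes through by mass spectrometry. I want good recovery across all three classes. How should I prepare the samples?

Ordinarily I would precipitate directly or add phosphoric acid to release bound analytes, but both sacrifice recovery. In spiked, stripped plasma, the acid lowers recovery, whereas brief proteinase K digestion raises it.

So I will leave out the acid. To 250 µL plasma containing internal standards, I will add 5 µL each of proteinase K (20 mg/mL) and 0.25 M calcium chloride, then shake for 15 minutes at 37 °C. Only then will I precipitate with zinc sulfate and cold methanol, centrifuge, and load the supernatant onto HLB sorbent after diluting it to about 25% methanol.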